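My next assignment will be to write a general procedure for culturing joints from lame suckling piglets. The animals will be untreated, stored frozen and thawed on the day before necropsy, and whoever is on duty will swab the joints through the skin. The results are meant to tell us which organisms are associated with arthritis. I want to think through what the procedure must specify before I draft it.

Skin preparation is the line I most need to get right. If I just write "flame the skin", we can expect mixed flora in roughly two thirds of our cultures. Alcohol ahead of the flame about halves that. It probably clears contaminants that the heat misses, though sampling skill may be part of the improvement.

So I'll spell out the order. The operator disinfects the site with 70% alcohol, flames it for 2–4 seconds, incises with a sterile blade and swabs the synovial membrane. I'll add that close to a third of cultures will be mixed anyway, so that people don't take each one as a personal failure.

The form also has to stop anyone equating a positive swab with arthritis. More than half of the apparently normal joints in these piglets give growth, and whether that means contamination or early infection is unsettled. I'll put purity, amount of growth and lesions side by side on the form, and make the alcohol step compulsory for every joint.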